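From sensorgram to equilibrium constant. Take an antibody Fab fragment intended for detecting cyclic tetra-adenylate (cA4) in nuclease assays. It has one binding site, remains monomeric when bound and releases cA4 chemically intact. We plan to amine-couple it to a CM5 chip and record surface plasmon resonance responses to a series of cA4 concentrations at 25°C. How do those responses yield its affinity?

Let R be the response, Rmax the surface capacity and C the injected concentration. Empty sites fill at a rate ka·C·(Rmax − R), and occupied sites empty at a rate kd·R. Therefore:

dR/dt = ka·C·(Rmax − R) − kd·R.

During the buffer wash, C is zero and R decays exponentially with rate constant kd. During injection, R approaches Rmax·C/(C + KD), where KD = kd/ka.

This derivation requires the ligand to leave unchanged. Cleavage followed by product release supplies a second exit, which the fit absorbs into kd. That happens with the nuclease CalpL, whose densely coupled molecules assemble and cut cA4, making binding look about 50-fold weaker. Such proteins call for progressively sparser surfaces and a non-cleavable analogue.

The Fab, however, stays monomeric and releases intact cA4. It has no second exit, so the fitted kd describes real dissociation and the equation applies as written. Couple it at one ordinary kinetic density, inject the concentration series, double-reference, fit the 1:1 model and report kd/ka as the KD.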